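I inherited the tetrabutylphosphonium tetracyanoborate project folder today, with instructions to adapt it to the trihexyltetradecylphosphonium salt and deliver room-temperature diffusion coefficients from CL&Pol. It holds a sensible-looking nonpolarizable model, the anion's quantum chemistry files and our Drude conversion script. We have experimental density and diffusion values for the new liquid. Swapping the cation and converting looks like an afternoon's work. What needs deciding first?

A straight conversion could give me aggregated anions and diffusion some four to seven times too slow, because CHELPG charges that work without polarization can fail with it. I'll compute atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn, symmetrize them to total −1, and enter them before adding Drudes. I'll scale only cation–anion Lennard-Jones well depths, since including like-ion pairs makes diffusion far too fast. The evidence is narrow, so I'll check anion–anion contacts against the fixed-charge model, and density and diffusion against experiment.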